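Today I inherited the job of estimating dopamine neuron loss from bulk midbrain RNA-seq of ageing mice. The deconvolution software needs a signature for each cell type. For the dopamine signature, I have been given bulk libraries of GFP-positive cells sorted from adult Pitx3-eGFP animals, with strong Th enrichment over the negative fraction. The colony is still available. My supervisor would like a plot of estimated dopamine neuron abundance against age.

My plot will track whatever went into that signature. Pitx3-eGFP includes mostly medial neurons with little Dat (Slc6a3), and about half of those appear glutamatergic or GABAergic instead of dopaminergic. The Dat-low group is around a tenth of labelled cells in place but can exceed half after adult isolation. A quarter or more of my reference could be non-dopaminergic, letting changes in other neurons distort the apparent loss. Th enrichment would look good regardless.

I need to rebuild it with a second test of identity. I'll index-sort and sequence single green cells, then sum counts per mouse from clusters expressing Th, Slc18a2 and Slc6a3 together. Dat-low clusters, including Th-positive ones, get separate signatures.

Next I'll count GFP, TH and Slc6a3 overlap in age-matched sections across the midbrain, including the midline. With sorted fraction s and tissue fraction t, each group's relative recovery is [s/(1−s)]/[t/(1−t)]. There is too little evidence to borrow a correction factor. Any subtype weights will come from my sections. If losses are severe, I'll consider nuclei and repeat the comparison before deconvolving anything.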